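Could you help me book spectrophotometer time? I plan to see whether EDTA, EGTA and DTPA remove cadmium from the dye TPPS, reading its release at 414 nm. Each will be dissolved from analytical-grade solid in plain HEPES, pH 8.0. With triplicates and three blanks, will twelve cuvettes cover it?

The count depends on whether your samples bring anything that could suppress detection, since that would call for extra controls. Impure blood culture DNA, for instance, can disable sequencing nanopores, probably through contaminants carried along with it.

With TPPS, the known offender is protein, which binds freed dye and red-shifts it, hiding the 414 nm peak. That is why protein samples get 0.1% SDS. Your solutions contain only small chelators and buffer, the conditions in which the plain assay should work.

Book for twelve cuvettes and use your buffer as it is. Mix 2 µM TPPS with 6 µM cadmium sulfate, let the 432 nm band develop, add each chelator and scan from 400 to 450 nm.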